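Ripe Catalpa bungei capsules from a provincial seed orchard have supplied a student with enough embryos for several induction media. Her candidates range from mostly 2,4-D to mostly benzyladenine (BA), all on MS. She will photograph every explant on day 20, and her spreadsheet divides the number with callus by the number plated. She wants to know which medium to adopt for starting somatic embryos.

Her count is a sum: total callus = green + yellow + brown. Brown callus dies on subculture, and it is generally all that these embryos make on 2,4-D with scant cytokinin. A respectable total can therefore mean nothing usable. Compact green callus can become embryogenic after cytokinin-rich transfers to DKW medium and back to MS salts. It follows that she should rank media by green ÷ plated, breaking ties by less browning. Expect somewhat over half with 1.5–2.0 mg/L BA plus 0.2 mg/L naphthaleneacetic acid. Support across genotypes is limited, so she should confirm that embryos eventually form.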